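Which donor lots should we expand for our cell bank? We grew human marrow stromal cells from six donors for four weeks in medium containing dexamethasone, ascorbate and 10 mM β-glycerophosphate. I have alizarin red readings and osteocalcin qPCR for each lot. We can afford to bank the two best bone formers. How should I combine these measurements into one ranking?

Best answer: Rerun before ranking. Phosphate release from β-glycerophosphate varies with donor, culture age and feeding, and phosphate itself shifts osteocalcin, so your lots probably received unequal treatments. Replace it with 3 mM sodium phosphate, pH 7.4. At day 28, wash with Tris-buffered saline, extract in 1 M HCl, and measure calcium and phosphate colorimetrically. Distrust lots with molar Ca/P well below bone's 1.63, since that suggests precipitation, which stains and infrared spectra can miss. Results differ between labs, so assay spent medium to confirm that your phosphate holds steady.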